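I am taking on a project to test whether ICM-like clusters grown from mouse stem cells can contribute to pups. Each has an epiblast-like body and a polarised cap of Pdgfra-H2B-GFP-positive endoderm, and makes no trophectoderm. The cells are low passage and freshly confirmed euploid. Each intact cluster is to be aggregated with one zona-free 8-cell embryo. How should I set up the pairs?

Chromosome abnormalities are what everyone fears with cultured cells, but the fresh karyotype deals with that.

What catches my attention is the cap. I am asking a host to surround something that is epithelial at one end only. Cells that have not yet formed a sheet seem able to envelop such a surface when placed directly on it. If they have to reach it from the far side, they will have become an epithelium themselves, and probably cannot spread over it.

My clusters resemble the E4.5 ICM, where outward-facing primitive endoderm remains on the surface at the expense of trophectoderm. Those blastocysts can implant but don't reach term. I don't know that a cultured cap does the same. If it does, careless pairing would cost me pups, and I might declare the clusters developmentally incompetent when they had merely been attached backwards.

So I'll follow the rule for real late ICMs, with endoderm against the blastomeres and epiblast pointing away. I'll keep the partners apart in M2 containing 300 µg/ml phytohaemagglutinin, swing the green cap towards the host under fluorescence, and push gently until they stick. Then I'll rinse, culture in KSOM under oil, and verify each position in the well. My first batch will include reversed pairs and be stained for CDX2 at 48 hours. I'll move on to transfers if the cap-first pairs have a complete trophectoderm with no GFP exposed.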